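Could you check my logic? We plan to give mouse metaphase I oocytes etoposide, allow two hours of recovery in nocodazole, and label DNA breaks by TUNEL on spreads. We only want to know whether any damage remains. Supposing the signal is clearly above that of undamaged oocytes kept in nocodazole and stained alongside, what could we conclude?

You're relying on a probe reaching its target in a structure that may rearrange, and covered targets look scarce. One antibody can leave the centre of a huntingtin protein clump dark while another fills it, probably because the first one's site is less available there.

Your oocytes may well suffer something similar. Damage followed by recovery without microtubules disorganises bivalents, and TUNEL can drop below that of repairing oocytes, probably because the enzyme misses breaks. Drug-only and freshly damaged controls don't reveal this.

But that error only subtracts signal, so it misleads when you interpret a decline or estimate an amount. You're asking whether anything is left, and hidden breaks can't produce an excess over your control. Run TUNEL as planned and, given that result, conclude that damage remains at two hours.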